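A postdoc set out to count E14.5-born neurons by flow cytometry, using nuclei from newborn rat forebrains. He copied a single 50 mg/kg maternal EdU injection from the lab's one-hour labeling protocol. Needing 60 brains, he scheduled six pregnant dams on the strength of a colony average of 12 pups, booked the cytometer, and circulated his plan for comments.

He should drop to 25 mg/kg before adding dams. Whatever instrument reads the label, these embryos must survive to birth, and EdU tolerated for an hour can damage cells over later divisions. Above roughly 25 mg/kg, litters can shrink, so 12 pups per dam may be optimistic. At 10 to 25 mg/kg, litters are little affected and neurons remain clearly labeled. Since the cutoff is approximate, he should check live births and cytometer signal in the first litters, moving toward 10 mg/kg if pups are few and staining is strong.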